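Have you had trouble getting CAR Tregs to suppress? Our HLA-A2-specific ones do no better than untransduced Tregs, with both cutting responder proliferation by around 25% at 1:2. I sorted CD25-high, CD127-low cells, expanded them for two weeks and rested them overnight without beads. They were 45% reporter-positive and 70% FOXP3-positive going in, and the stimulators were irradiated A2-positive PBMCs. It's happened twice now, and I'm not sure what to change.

My first suspicion is that the assay is hiding the CAR's contribution. Allogeneic PBMCs can activate both Treg populations through their TCRs, and one night off beads may leave both nonspecifically suppressive. Still, 25% at 1:2 is weak, and 70% FOXP3 leaves room for contaminating effectors.

First confirm that the Treg donor is A2-negative, since otherwise the CAR is chronically stimulated during expansion. Responders should be A2-negative too. Then stain with an A2 tetramer, because reporter expression doesn't prove surface CAR, and check FOXP3 and Helios within the reporter-positive gate. If those cells barely bind a working tetramer, sorting on the reporter won't help. Sequence the plasmid and try the CAR without the reporter cassette, in case it is impairing expression.

The most useful experiment is to rest the cells for 48 to 72 hours in low IL-2, then culture them overnight with A2-positive or A2-negative cells and measure CD69 and CD137. No A2-specific response points to the construct, while activation in both conditions suggests tonic signaling or residual bead stimulation.

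If activation is specific, repeat suppression with the longer rest and sorted reporter-positive cells, titrating from 1:1 to 1:64, since the advantage often shows at low Treg numbers. Wash out IL-2 and label Tregs with a second dye so they aren't counted as divided responders. If responders alone divide poorly, use mature A2-positive dendritic cells as stimulators.

If FOXP3 is low among CAR cells, restart from CD45RA-positive Tregs and shorten expansion, with rapamycin as a fallback.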